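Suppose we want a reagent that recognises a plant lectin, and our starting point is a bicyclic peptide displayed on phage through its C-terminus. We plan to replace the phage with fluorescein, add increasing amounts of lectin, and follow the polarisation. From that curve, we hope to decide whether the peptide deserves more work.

Remember that the curve describes peptide and dye together. Putting fluorescein where the phage sat can make binding look a hundredfold weaker, or worse, than putting it on the N-terminus. We know this from only one peptide, whose target is E. coli PBP3, so for our lectin we test both ends in the same assay. And before rejecting the hit, we measure it unlabelled by surface plasmon resonance. If it is still weak, we let it go. If it is much tighter, we keep it and move or redesign the label.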